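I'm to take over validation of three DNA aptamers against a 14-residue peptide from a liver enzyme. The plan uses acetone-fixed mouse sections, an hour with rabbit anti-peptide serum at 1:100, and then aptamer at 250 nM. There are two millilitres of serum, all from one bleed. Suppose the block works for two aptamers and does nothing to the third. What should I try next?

My instinct would be to go to 1:20 and leave it overnight. But that assumes the blocker contains something directed at the place where the probe sits. If it doesn't, raising the dose just supplies more of what was already missing the spot.

Could there be such a place on so short a peptide? Seven or eight residues can make an epitope, so yes. The rabbit chose by immunogenicity and the aptamer selection didn't. Two successful blocks would tell me that the serum works, without telling me how much of the peptide it hides. I could use up the tube and then throw away a good aptamer.

So I won't label the third off-target on that evidence. I'll see whether it and the antibodies can hold the peptide at once. Antibodies go onto protein A beads, and half get 3 µM peptide for an hour. After three washes, both halves get 1 µM aptamer for an hour. I'll wash three more times, elute in 0.15 M NaOH, neutralise with equimolar HCl and run qPCR. A second epitope should give more copies with peptide than without, while a blocked aptamer stays near background.

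That still won't identify what it stains in liver. For that I'll premix it with a 50-fold molar excess of recombinant enzyme, keep both on the section, and look for a loss of signal that an unrelated aptamer doesn't share.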